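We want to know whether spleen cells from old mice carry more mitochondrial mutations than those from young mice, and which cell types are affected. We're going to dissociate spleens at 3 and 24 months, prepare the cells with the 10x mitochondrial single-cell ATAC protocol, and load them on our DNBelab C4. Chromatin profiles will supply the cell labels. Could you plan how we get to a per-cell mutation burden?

Detecting mutations depends on mitochondrial DNA (mtDNA) coverage in each cell, so settle fixation first. The 10x protocol uses formaldehyde, which can recover little mtDNA on C4. Use cold methanol, and expect about half your spleen fragments to be mitochondrial. Its lead over formaldehyde is established only in cell lines, so split a spare spleen if you want to measure the gain.

1. Fix cells in 1 mL of precooled absolute methanol on ice for 10 minutes.
2. Pellet at 300 × g, rinse in 1 mL of cold PBS, and pellet again. All spins take 5 minutes at 4°C.
3. Permeabilize on ice for 10 minutes in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40.
4. Add 1 mL of that buffer without NP-40 (pH 7.4), spin, and wash twice, all at 400 × g.
5. Count in PBS with 1% BSA and build the C4 libraries.

Mask nuclear copies of mtDNA before alignment. Then compare variants per cell between ages within each cell type, at matched mtDNA coverage, treating each mouse as one replicate.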